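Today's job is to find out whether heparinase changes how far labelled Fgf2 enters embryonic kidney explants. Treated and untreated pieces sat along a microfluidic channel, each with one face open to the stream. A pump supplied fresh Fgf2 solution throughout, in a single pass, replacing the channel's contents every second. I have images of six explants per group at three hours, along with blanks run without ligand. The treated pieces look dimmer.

Before blaming the tissue, I should ask whether both groups had the same supply. With a soaked bead I would worry, because a bead holds a finite load, and altered tissue can speed its release or make the protein less stable. A dim late gradient might then reflect a spent bead, and I would need source measurements and earlier samples.

Here, though, the pump replaces the solution every second. Whatever an explant takes up or destroys is promptly resupplied, so both groups faced the same concentration for all three hours. The ordinary endpoint comparison will do.

I'll mask the channel, average the intensity in 10 µm strips running inward from the exposed face, and subtract the matching blank. For each explant I'll calculate the area under the profile and fit its decay, letting the residuals decide the model. Then I'll compare areas and slopes between groups with confidence intervals. I can report any differences as effects of treating the tissue at three hours, without claiming that the profiles had stopped changing.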